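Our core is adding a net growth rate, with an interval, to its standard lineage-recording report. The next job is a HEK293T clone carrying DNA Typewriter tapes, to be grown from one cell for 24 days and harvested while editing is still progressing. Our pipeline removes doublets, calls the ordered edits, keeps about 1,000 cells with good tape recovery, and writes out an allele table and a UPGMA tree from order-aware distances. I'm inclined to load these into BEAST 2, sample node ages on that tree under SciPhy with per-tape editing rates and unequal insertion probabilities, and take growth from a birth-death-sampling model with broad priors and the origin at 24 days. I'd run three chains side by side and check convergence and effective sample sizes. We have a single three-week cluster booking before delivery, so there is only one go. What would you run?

I would keep SciPhy and the growth model, but I am wary of fixing the UPGMA topology. Growth is inferred from branching times, and those times are only as good as the groupings they are fitted to. UPGMA makes hard choices where edits are sparse, tapes are missing or common insertions match by chance. SciPhy must then explain misplaced cells through repeated independent edits, which can distort both editing rates and node ages. I cannot predict the size of the bias, but the interval would also omit all topological uncertainty. Three chains could agree, with excellent effective sample sizes, because they share the same wrong tree.

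Other concerns look smaller. Continued editing argues against saturation erasing the late branches, the single founder and 24-day origin set the timescale, and your model allows for uneven tapes and insertions. Birth, death and sampling fraction cannot all be separated under broad priors, but birth minus death is identifiable in a constant-rate model. Selecting for tape recovery should matter little unless recovery tracks lineage.

Simply freeing the topology for 1,000 cells creates a different risk, since those chains may well not mix within three weeks. A random subset remains a valid sample under the birth-death-sampling model, with a smaller sampling fraction. It gives a wider interval, but a much better chance of a defensible one in a single booking.

Run your three chains on the same random subset of about 200 cells, sampling topology along with node ages and rates. Use UPGMA only as a starting tree, scaled to fit within 24 days and perturbed differently for each chain, and make sure the sampling prior allows the very small fraction involved. Once the chains agree on growth and the major clades, report the pooled median and 95% credible interval as net growth under constant growth and editing rates.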